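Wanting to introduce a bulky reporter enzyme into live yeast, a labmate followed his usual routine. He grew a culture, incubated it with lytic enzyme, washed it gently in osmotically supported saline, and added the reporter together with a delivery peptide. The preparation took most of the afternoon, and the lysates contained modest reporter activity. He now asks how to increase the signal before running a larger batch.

Xfect delivers about as much enzyme activity to walled Saccharomyces cerevisiae and Candida utilis as to spheroplasts, even with a cargo as large as β-galactosidase. If he is using that reagent with either species, his digestion mainly adds work and fragility. He should skip it and replace the saline with 10 mM MES at pH 6.0, without salt, because buffer has the greatest influence. He should also harvest early, under an OD600 of 1. Those settings are tuned to C. utilis, so he should check them against PBS and mid-log cells before scaling up.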